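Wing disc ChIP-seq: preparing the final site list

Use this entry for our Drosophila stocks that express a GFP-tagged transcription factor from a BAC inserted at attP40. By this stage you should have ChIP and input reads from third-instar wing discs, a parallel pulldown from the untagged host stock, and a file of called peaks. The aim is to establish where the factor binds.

1. Look up the BAC's full native coordinates, because its reads map there, not to attP40.
2. Remove every peak inside them. Extra copies probably inflate background, which can survive both controls and recur in every replicate.
3. Build the motif from the other peaks, so that suspect calls cannot shape it.
4. Reinstate peaks singly, on independent support such as a strong, locally uncommon motif at the summit, since some may be real.
5. Record removals and confirm that they are motif-poor, because this rule rests on limited evidence.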